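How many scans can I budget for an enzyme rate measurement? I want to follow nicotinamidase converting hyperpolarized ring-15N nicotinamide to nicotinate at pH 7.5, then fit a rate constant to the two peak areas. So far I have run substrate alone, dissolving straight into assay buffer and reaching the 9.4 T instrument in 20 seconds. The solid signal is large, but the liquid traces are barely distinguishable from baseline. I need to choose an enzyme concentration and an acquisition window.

Move the substrate in plain water at pH 12–13, and bring it to assay pH only at the spectrometer. Your scan budget depends mostly on what survives the trip. At neutral pH, low-field T1 is estimated at a few seconds, leaving almost nothing to fit.

Use 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. The lifetime continues to lengthen many units past the pKa, and no shielding additive or carrying magnet is required. Avoid D2O, since it fails at neutral pH and costs polarization and lifetime in alkali.

At the magnet, mix in pretitrated acid thoroughly, add enzyme and acquire immediately. A few seconds of shaking in the stray field can cost most of the signal. Once neutral, expect a T1 near 15 seconds, so choose enough enzyme for visible conversion within about 30 seconds. Keep base out of the stock and run an enzyme-free blank, because hydrolysis also makes nicotinate.

This approach has not worked equally well everywhere, so let that blank establish your real window.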